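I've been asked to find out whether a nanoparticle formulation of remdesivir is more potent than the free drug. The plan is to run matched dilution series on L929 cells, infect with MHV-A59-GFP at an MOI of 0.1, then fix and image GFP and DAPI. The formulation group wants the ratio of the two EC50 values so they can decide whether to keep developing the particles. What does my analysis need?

A quick ratio from GFP alone could credit a formulation with protecting cells that are actually infected. Some syncytia in this system aren't green, probably because dying cells shed their GFP, and their nuclei get scored as uninfected. Their frequency hasn't been measured, so I can't assume the error cancels between arms.

I'll image GFP and Annexin V hourly for 48 hours in a pilot, then fix near the GFP peak, about 20–24 hours, before death climbs. From DAPI alone, I'll also detect unusually tight nuclear clusters over 40 μm across. The outlines should match what I see, uninfected wells should give few hits, and 10 μM free remdesivir should bring counts toward background. This count responds to antivirals, though a gain in accuracy remains unproven.

Next I'll compare dark clusters in infected and equally dense uninfected wells, ideally with antigen staining. If they're equally frequent, I'll retune the detector. If they're rare, GFP with nuclear counts will give my ratio. If they're common and infection-specific, I'll report syncytium curves for both formulations beside GFP area and cell number.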